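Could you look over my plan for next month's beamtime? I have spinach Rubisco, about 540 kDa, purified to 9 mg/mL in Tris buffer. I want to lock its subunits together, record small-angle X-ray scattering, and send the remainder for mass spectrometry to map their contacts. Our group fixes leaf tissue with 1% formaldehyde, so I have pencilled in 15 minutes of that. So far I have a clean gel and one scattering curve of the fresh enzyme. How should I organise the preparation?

The change that matters most is the reagent. At 1%, formaldehyde can aggregate purified protein and disrupt assemblies within 10 minutes, making your Rubisco look larger and heavier than it is. Proteins in leaves probably tolerate it because cellular crowding restrains them. Use the NHS ester BS³, which at 1-10 mM generally leaves scattering essentially unchanged for up to an hour.

1. Exchange the enzyme into an amine-free buffer, such as HEPES at pH 7.4, because Tris consumes the reagent. Reserve an untreated portion.
2. Calculate molar excess as reagent concentration (mM) × protein mass (kDa) ÷ protein concentration (mg/mL). At 1 mM, yours is 1 × 540 ÷ 9, or 60-fold per complex, within the working range of roughly 10- to 110-fold.
3. Dissolve BS³ immediately before use and add it to 1 mM. Aim for 30 minutes, but take pilot aliquots at 10 and 60 minutes too. Quench each with 20-50 mM Tris, pH 8.
4. Run a denaturing gel and select the mildest treatment that links enough subunits.
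5. Measure treated and untreated enzyme, subtract matched buffers, and overlay the curves. Reject any treatment that raises intensity at scattering vectors q below about 0.5 nm⁻¹. An upturn proportional to q⁻⁴ signals large, compact aggregates. A crystal structure cannot replace this control, because your stock may already contain oligomers.
6. Send only material that passes for mass spectrometry, then check links against a Cα distance limit of about 30 Å. Most links can fit even in damaged protein, so agreement alone proves little.

If you are forced to use formaldehyde, try 0.1% for 10-20 minutes and quench with 500 mM Tris, pH 8. Longer exposure causes changes even at that dose.

These conditions rest on only a few proteins, so let your own overlay decide. It confirms overall shape only, and catalytic activity needs a separate assay.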